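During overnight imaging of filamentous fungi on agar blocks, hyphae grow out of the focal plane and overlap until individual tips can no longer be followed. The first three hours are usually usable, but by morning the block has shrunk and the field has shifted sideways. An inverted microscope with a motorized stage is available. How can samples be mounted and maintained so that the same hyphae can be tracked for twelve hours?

I'd grow the hyphae between a coverslip and a thick agar block inside a sealed, humid dish. The shrinkage and sideways shift both point to drying, while confinement against glass and a sparse inoculum address the focus and overlap.

1. Use a 35 mm dish with a No. 1.5 glass bottom. Cut a block about 15 mm square and 5 mm thick from a level plate of clear minimal medium with 2% agar or agarose. Reducing the carbon source to about 0.1 to 0.2% usually gives sparser growth.
2. Spread a few hundred spores on it, aiming for one or two per field. Let the surface liquid absorb, then invert it onto the glass without sliding it. For mature hyphae, invert a block cut from the colony margin, with bare agar ahead of the tips.
3. Put wet tissue around the inside wall, clear of the block, and close the lid with Parafilm. Leave the air space, since the fungus needs oxygen.
4. Clamp the dish and equilibrate for an hour on the stage at growth temperature. A heated enclosure is best, because heating only from below drives water onto the lid.
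5. Use a 10x or 20x dry objective with hardware autofocus if available, taking five to seven planes 2 to 3 µm apart every five minutes. Use gentle illumination and slow stage movements.
6. Measure extension for the first half hour and set overlapping tiles ahead of the tips. Even 1 µm per minute means 720 µm overnight, and fast species need shorter intervals and many more tiles.

Try one night in brightfield first. If the block still shrinks, improve the seal and add water to the tissue. If it holds its size but everything moves together, check the clamp and temperature, and register the images in Fiji using fixed debris or beads.

If hyphae still dive into the agar, try 3%. For persistent overlap, the best fallback is a perfused microfluidic chip with channels about one hyphal diameter high.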